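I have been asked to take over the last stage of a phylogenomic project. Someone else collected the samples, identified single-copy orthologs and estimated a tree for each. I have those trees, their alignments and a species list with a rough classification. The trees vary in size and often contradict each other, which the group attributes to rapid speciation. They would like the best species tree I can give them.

Before picking software, I must measure how much is missing and where. For each gene I'll calculate 1 − (species present / total species), then view presence and absence with species ordered by clade.

Going straight to hybrid weighted ASTRAL would be a gamble, because on very sparse genes it can be less accurate than unweighted ASTRAL-III.

If the holes are scattered and amount to 60% or less, the weighted version is my pick, with weak branches kept and aBayes supports rescaled as (3s − 1)/2. Between 60% and 80%, nobody has located the crossover, so I'll run both.

From roughly 80% upward, I'll put Asteroid and unweighted ASTER beside ASTRAL-III, leaning on Asteroid. Past 90%, ASTRAL-III may need Asteroid's splits added to its search to stay dependable.

If genes are instead confined to clades, I'll choose support-weighted ASTRID, which holds up to nearly half missing and is untested beyond that.

These boundaries are thinly supported. I'll flag disagreements between methods and settle close calls by simulation using our own absences.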